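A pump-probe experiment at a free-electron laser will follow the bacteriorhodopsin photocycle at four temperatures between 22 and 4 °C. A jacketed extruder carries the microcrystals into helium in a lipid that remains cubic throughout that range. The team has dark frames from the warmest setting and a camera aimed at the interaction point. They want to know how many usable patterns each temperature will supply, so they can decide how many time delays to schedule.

Each pulse samples a column of lipid. If crystals are randomly dispersed, the number in that column follows a Poisson distribution whose mean, λ, is proportional to the column's length.

An empty shot has probability exp(−λ). The warm hit fraction H therefore gives λ = −ln(1 − H).

Using that λ at every temperature assumes that the nozzle sets the length. However, warm cubic phase breaks off regularly under the pulses, while colder, stiffer material can emerge wider and gather into lumps. If the mean diameter grows by a factor r, the mean count becomes m = rλ, and three things follow:

- Hits make up 1 − exp(−m) of frames, and can roughly double from a low starting rate.
- Single crystals make up m exp(−m)/[1 − exp(−m)] of hits, so indexing success declines.
- Single crystals make up m exp(−m) of all frames, so usable output rises until m = 1, or 63% hits.

Obtain r by averaging dozens of widths per temperature with the X-rays firing. Experimental support is limited, so check each prediction briefly, then allocate delays by indexed frames per collected frame.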